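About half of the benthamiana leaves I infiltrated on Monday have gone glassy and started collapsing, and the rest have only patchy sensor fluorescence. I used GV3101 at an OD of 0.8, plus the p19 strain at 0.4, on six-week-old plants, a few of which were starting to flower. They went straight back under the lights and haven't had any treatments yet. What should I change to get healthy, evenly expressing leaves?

My best bet is too much Agrobacterium, made worse by putting wet leaves straight under the lights. Your combined OD of 1.2 is on the high side, and plants approaching flowering tend to infiltrate and express unevenly. I'd start again with four- to five-week-old plants without buds, using final ODs of 0.2 for the sensor and 0.1 for p19.

Pellet fresh overnight cultures, wash once to remove spent medium, and resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. Leave them for two to three hours at room temperature. Water the plants the day before, and choose the two or three youngest well-expanded leaves. Infiltrate the underside gently with a needleless 1 ml syringe, making a tiny nick if it resists, and outline the wet area with a marker.

Blot the leaves and keep the plants uncovered in dim light overnight, then return them to moderate light at 22 to 24°C, since transformation drops sharply towards 28°C. Image after two to three days, away from the syringe marks. Some variation between cells is normal, but I wouldn't take measurements from Monday's batch, because stress can shift the sensor baseline.

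To identify the cause in the same run, give a few leaves separate patches of buffer, p19 alone, and p19 with sensor at 0.1, 0.2 and 0.8. Include free GFP or empty vector at the highest total OD. If buffer causes damage, look at pressure, heat or the buffer itself. If both dense patches collapse, it's bacterial load. If p19 alone does it, restreak that strain from stock, and try omitting it for a two-day experiment.

If only the sensor patches die, even at low OD, the construct is probably toxic. Image at 36 to 48 hours without p19, or move to a more moderate promoter such as UBQ10.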